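If you were a tissue engineer, you would think that halving a sheet of pig intestine lengthwise gave you a perfect pair for testing two detergents. But smooth and wrinkled tissue run side by side, and seeded cells survive better on the smooth. Your detergent comparison may really be a comparison of regions.

Now imagine studying a gum bacterium in ancient dental plaque. Old samples seem to lack virulence genes, so you infer that the genes arrived recently. Yet much of that old DNA belongs to a sister species absent from your database. Both investigators have switched subjects between measurements without noticing.

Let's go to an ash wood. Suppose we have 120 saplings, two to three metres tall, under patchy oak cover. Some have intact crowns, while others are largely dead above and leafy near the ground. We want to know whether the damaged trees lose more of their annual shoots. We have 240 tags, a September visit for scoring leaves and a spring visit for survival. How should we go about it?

Notice that the two groups offer us different things to tag. Take what comes to hand, and we'll confuse the kind of shoot with the condition of the tree. Branch shoots and collar sprouts are our two tissue regions, or our two species under one name, and the sprouts will come mainly from the sickest saplings.

You might expect them to do terribly, so close to infected litter. Yet very vigorous shoots, with more than 20 leaves, can show much less necrosis and death. The evidence is modest, and we don't know the reason. If they made up a quarter of a group and all survived, they would cut its apparent mortality by a quarter.

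So tag the terminals of two ordinary branches on each sapling. Write down origin, leaf count and crown dieback. Plot both outcomes against leaf count, starting with more than 20 leaves as your cutoff, and give the very vigorous shoots an analysis of their own.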